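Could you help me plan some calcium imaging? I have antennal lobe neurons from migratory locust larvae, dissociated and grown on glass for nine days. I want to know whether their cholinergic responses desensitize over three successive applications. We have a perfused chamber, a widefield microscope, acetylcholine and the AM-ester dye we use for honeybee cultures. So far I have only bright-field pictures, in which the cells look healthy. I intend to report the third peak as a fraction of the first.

A shrinking third peak could be reported as desensitization when the cells have simply lost their dye. Cultured locust neurons rapidly sequester and expel several common AM indicators, so the honeybee protocol may leave little in the cytosol. Drift correction cannot restore that signal. Settle the indicator first.

1. Start with Cal-520 AM. Wash for 10 minutes in L15 with 10 mM HEPES, pH 7.3, then load with 8 µM dye in that medium for 90 minutes at 30 °C.

2. Pilot a full session, alongside your bee dye if you want to keep it. The reported failures are qualitative and come from one laboratory. You want diffuse, steady fluorescence. Puncta suggest trapping, and fading in unilluminated fields suggests loss.

3. Give the ionophore calcimycin at 5 µM, early in some dishes and late in others. It bypasses receptors, so a weak response implicates the dye. If late responses are weaker, shorten the session or change the loading.

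4. Perfuse continuously under dim 475 nm light, taking 500 ms exposures every 2 seconds with 4 × 4 binning.

5. Record 10 minutes of baseline to catch spontaneous transients. Use carbachol, since most of these cells carry surface acetylcholinesterase. Give 10 µM for 1 minute, wash for 9 minutes, and repeat. Finish with calcimycin.

6. Subtract background from each frame and calculate ΔF/F = (F − F₀)/F₀, with F₀ the pretreatment baseline. Report 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F). Values above about 110% can indicate damage.

Check that fluorescence returns to baseline and that well-spaced control pulses give similar peaks. Consider desensitization only once late calcimycin responses hold up. If bulk loading still fails, inject the dye intracellularly.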